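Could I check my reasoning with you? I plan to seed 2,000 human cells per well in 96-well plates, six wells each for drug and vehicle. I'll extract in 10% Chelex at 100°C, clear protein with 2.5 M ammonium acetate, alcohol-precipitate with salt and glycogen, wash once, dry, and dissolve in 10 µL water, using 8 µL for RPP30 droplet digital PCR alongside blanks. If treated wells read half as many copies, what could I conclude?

Let me start with the amounts. Two thousand diploid cells carry about 4,000 copies of RPP30, and you are loading 80% of the extract. Growth, losses and strand separation during boiling will shift the absolute count, but you should have hundreds to thousands of positive droplets, which is comfortable for measuring a twofold difference. Both groups get the same processing, and glycogen helps keep recovery similar at these inputs, so those processing factors should largely cancel in the ratio.

With 8 µL of a simple extract in the reaction, I would ask whether carryover could spoil the droplets or the amplification. That would take appreciable detergent, salt, alcohol or cell debris. You add no detergent, and 2,000 cells contain only roughly half a microgram of protein before you clear it. Most of the salt leaves with the supernatant and wash, and drying removes the alcohol. Digital PCR also scores droplets at the endpoint, so a modest loss of efficiency generally leaves the count intact. I see no reason for extra cleanup.

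That leaves what the count represents. RPP30 tracks the amount of genomic DNA, which tracks cell number when the average DNA content per cell is similar. Six wells per group should readily resolve a halving against ordinary seeding and extraction scatter. A single endpoint won't tell you whether the cells divided more slowly, died or detached, since each can leave fewer genomes to harvest.

So, with clean blanks and consistent replicates, you could conclude that treated wells held about half as much genomic DNA at harvest, which ordinarily means the drug left about half as many cells as vehicle did.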